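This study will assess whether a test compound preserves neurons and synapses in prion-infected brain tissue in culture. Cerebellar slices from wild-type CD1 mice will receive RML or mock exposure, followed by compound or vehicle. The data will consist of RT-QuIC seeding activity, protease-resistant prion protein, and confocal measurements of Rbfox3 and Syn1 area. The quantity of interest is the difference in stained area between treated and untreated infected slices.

The primary comparison will be made on day 168, with day 140 secondary. Degeneration in this tissue can take about as long as in living mice, emerging roughly two months after prion load levels off. A twelve-week endpoint, obtained by doubling that used for overexpressing tissue, would probably compare undamaged groups and miss an effective compound.

Harvests will fall on days 28, 56, 84, 112, 140 and 168, with most replicates assigned to the last two. Sound cultures can survive this period, and a backup batch will be maintained. Each slice will contribute the mean of three granule-layer fields.

Analysis will proceed in a fixed order. Infected vehicle slices will first be compared with age-matched mocks. Protection will be estimated only if that comparison shows loss, and the experiment will otherwise be reported as inconclusive. Neither overlapping groups on days 84–112 nor unchanged glial markers will trigger early stopping.

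Because the expected onset is supported by sparse data, subtler early loss remains possible. The schedule will be shortened only if a local pilot demonstrates it.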